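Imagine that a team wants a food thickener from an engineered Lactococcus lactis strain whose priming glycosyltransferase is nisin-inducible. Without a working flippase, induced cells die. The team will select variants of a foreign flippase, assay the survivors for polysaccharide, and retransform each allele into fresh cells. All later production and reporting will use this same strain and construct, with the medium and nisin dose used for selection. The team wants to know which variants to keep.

**1. When can a flippase hit pass both of these checks and still let its users down?**

It can do so when it is selected with inducible pathway entry and then moved to cells with native entry. In serotype 2 pneumococcus, most Cps23BJ variants that rescue with zinc-induced Cps2E fail after that move. Anyone intending such a transfer should retest with native entry in the intended medium.

**2. Does this team face that problem?**

No. Its selection strain is also its production strain, and the construct, medium and inducer dose stay the same. Every use and claim lies within the conditions under which the variants will have rescued growth. How they would behave with a natively controlled priming enzyme has no bearing on the choice.

**3. How should the team choose its variants?**

It should follow its original plan. The polysaccharide assay removes survivors that escaped by shutting down the pathway, and retransformation shows that rescue travels with the allele. The team should keep the variants that pass both and use them for production under those conditions.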